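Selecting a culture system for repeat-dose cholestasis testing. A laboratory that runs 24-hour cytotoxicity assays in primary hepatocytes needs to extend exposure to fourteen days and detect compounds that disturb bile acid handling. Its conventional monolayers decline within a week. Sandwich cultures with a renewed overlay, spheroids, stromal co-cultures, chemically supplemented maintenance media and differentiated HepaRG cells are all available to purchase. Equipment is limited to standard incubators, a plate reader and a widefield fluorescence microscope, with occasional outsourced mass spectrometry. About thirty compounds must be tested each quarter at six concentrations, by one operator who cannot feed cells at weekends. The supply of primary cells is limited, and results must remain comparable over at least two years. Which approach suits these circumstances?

Primary hepatocyte spheroids are the best fit. They retain function beyond fourteen days, tolerate Monday, Wednesday and Friday feeding, and need only about 1,500 cells each. Thirty compounds at six concentrations in triplicate, with and without added bile acids, require 1,080 wells, or roughly two million cells per run with controls.

- Reserve one cryopreserved lot for the full two years, including repeats, after confirming that it forms spheroids.
- Aggregate cells in ultra-low-attachment 96-well plates for five to seven days, then dose in serum-free medium. Partial medium changes reduce spheroid loss.
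- Test each compound with and without a human-like bile acid mixture, titrated beforehand to be nontoxic alone over fourteen days.
- Measure ATP by luminescence on day fourteen. Greater toxicity with bile acids suggests cholestatic liability.
- Include bosentan and chlorpromazine as positive controls and paracetamol as a non-cholestatic toxicant in every run, charting their potencies to detect drift.

Three batches of ten compounds keep the work to four or five plates at a time, although each batch consumes a vial. Pilot the controls before committing to the lot. Because the ATP shift is indirect and can miss nonlethal transport inhibition, freeze spent medium for bile acid mass spectrometry on ambiguous or high-priority compounds.

Differentiated HepaRG cells are the best fallback if a suitable primary lot cannot be secured. Supply is dependable and their canaliculi are easily imaged by widefield microscopy, but BSEP expression is lower and bile acid conjugation differs from that of primary cells.

Sandwich cultures are better for measuring biliary excretion directly, so they suit short follow-up studies, but they use many more cells and vary more over two weeks. Stromal co-cultures are stable and suit slowly metabolised compounds, though stromal ATP complicates the readout. Chemically supplemented media are attractive if keeping the monolayer workflow matters most, but they save no cells and their pathway modulators may alter drug responses.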